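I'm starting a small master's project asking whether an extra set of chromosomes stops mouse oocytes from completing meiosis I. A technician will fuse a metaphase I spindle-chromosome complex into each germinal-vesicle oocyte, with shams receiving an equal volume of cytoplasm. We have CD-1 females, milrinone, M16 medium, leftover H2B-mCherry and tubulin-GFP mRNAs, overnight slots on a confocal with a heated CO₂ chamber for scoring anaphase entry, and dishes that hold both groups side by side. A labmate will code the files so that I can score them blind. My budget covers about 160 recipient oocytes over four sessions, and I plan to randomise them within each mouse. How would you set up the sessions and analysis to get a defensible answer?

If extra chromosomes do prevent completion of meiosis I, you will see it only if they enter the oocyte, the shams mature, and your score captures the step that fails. The reverse matters too: could you see a block that would not exist without the measurement? Side-by-side shams cancel the stress of filming only if both groups are equally sensitive to it. An oocyte organising twice the labelled chromatin might cope in an incubator yet stall under a laser that shams tolerate. That is only a possibility, but it would recur every night and look exactly like your hypothesis, so some oocytes of both kinds must go unfilmed.

In each session, randomise about ten oocytes to each of four groups within mouse: transfer and sham, filmed and incubator-only. Match injections, fusion and milrinone washout. Score polar body extrusion blind in all four about 18 hours after release, confirming segregation with chromosome spreads.

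Estimate the sham-minus-transfer deficit in each setting, stratified by mouse, and compare the two with confidence intervals, which will be wide. Attribute to the transfer only the deficit that persists unfilmed. If it appears only on the confocal, report that it may depend on imaging.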